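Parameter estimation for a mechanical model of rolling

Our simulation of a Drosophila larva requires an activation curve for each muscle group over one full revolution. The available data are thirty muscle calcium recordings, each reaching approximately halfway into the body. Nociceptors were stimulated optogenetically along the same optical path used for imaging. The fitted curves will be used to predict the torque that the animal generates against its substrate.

Recordings will be labeled by visible phase before fitting. Because the animal rolls toward its stimulated side, we anticipate that only about a fifth will show muscles leaving the bend. That fraction may vary between preparations, so we will count it. Fitting everything together would leave deactivation, and therefore torque, poorly constrained. Contracting views will supply the rising part of each curve and relaxing views the falling part. Disappearance into the bend will never count as switching off. Any gaps will be filled with additional rolls, or separately analyzed Goro-evoked rolls, before we predict torque.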